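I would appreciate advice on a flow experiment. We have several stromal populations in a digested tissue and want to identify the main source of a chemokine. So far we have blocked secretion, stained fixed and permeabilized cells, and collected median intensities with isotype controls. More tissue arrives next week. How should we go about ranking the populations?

Hold off on ranking, because your intensities combine chemokine inside each cell with chemokine stuck to its exterior. A population that collects the protein can look as bright as one that makes it, despite your secretion block and isotypes.

Next week, allow about four hours in brefeldin A, counting digestion. Then split each suspension. Label one portion for the chemokine on ice while intact, and fix and permeabilize it afterward. Label the other once permeabilized. Keep the antibody, dose and settings identical, with a background control for each portion.

Using background-corrected medians, subtract surface from total and rank on that difference. Also divide surface by total. Unequal capture has little direct evidence behind it, and this fraction tells you whether it affects your tissue. Since fixation makes the arithmetic approximate, check it by masking the surface with unlabeled antibody of the same clone before staining internally.

Finally, measure transcript in every population, including nonstromal ones, as cells can also swallow chemokine. Name a source only where RNA supports the internal signal.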